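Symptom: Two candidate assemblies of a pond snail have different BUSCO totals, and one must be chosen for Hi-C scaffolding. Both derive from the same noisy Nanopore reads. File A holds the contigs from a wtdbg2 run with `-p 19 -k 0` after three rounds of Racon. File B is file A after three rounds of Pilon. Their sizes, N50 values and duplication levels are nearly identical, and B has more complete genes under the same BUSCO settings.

Action: Take file B forward.

A lower-scoring assembly can be worth keeping when it was built from a different set of read overlaps. Separate wtdbg2 runs with ordinary and homopolymer-compressed k-mers, for instance, can capture different genes and end their contigs at different places. In that case you would compare BUSCO identifiers and consider merging.

Here, B is a polished copy of A. Both files inherit one overlap search and one contig layout, so A has no independently assembled regions or alternative joins to contribute. The higher score is the expected effect of short-read polishing, which repairs small insertions and deletions that disrupt gene prediction. Merging the files would bridge no gaps and could bring back uncorrected bases.

Continue with the normal workflow. Plot read coverage on B and use that histogram to set cutoffs for purging haplotigs. Check the purged contigs against short-read k-mers for lost or duplicated content. Then scaffold them and inspect the Hi-C contact map, breaking any joins that it contradicts.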